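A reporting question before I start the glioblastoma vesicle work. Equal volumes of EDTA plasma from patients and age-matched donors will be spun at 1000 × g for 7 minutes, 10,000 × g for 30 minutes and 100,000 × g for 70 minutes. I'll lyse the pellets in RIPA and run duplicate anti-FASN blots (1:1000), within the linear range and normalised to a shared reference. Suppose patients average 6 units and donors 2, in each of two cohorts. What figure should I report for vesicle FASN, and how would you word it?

The first thing I notice is that a 100,000 × g plasma pellet contains more than vesicles. Protein aggregates, some lipoproteins and a little soluble protein come along too, and once everything is in RIPA, the blot cannot tell where the FASN was. So could aggregates be giving you the difference?

The 10,000 × g spin should remove the large ones, although smaller ones will remain. Both groups get the same anticoagulant and spins, so aggregates formed during handling should contribute similarly to each. A shared background would pull the ratio towards one. If, for illustration, one unit in each group were background, the vesicle ratio would be 5 to 1 instead of 3 to 1. To create the whole difference, patients would need an extra four units of non-vesicular FASN, twice the entire donor signal. The blot cannot exclude that, but FASN is a cytosolic enzyme that vesicles can readily carry, and nothing here points to patient-specific aggregation. Either way, the measured difference between the pellets would be real, and the usual description, "vesicle-enriched fraction", already allows for that degree of impurity.

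That leaves simple arithmetic. Six divided by two is three, the signals are in the linear range, and the shared reference lets you compare blots. Because you start with equal volumes, the figure is per volume of plasma and includes any increase in vesicle number.

I would report a threefold level and write: "FASN in the extracellular vesicle-enriched fraction (100,000 × g pellet) was threefold as abundant per unit plasma volume in patients with glioblastoma as in age-matched donors (mean 6 versus 2 reference-normalised units), in each of two cohorts." Average the duplicate blots for each person, and give the number of participants and a confidence interval for the ratio in each cohort.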